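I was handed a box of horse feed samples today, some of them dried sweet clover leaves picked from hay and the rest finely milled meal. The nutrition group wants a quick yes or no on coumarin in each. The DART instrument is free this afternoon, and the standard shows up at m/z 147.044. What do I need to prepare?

I could grip the leaves in forceps, but they can scorch and crumble into the inlet, contaminating later runs just as meal would. Both need containing. I will fold filter paper twice into a cone, put 10 mg of leaf or 20 mg of meal in its tip, and clamp it shut with the tip on the gas axis. Solids stay inside while vapour escapes. I will try 30 seconds at 350 °C for leaf and 200 °C for meal, checking carryover with empty cones. Faint signals may be lost.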